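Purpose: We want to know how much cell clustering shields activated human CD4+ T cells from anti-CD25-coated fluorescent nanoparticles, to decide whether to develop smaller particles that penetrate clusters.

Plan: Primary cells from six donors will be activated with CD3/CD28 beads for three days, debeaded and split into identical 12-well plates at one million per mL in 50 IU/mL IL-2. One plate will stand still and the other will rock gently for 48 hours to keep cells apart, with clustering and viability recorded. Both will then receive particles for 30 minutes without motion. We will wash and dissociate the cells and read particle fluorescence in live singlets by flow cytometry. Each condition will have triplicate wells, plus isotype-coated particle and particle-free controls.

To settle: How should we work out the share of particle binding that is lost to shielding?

Comparing our still and rocked plates would measure shielding only if the cells had the same capacity to bind particles. That might hold for a stable surface marker on a cell line, but CD25 on primary T cells responds to the conditions we are changing. Cells in clusters exchange IL-2 and contact signals, and IL-2 signalling sustains CD25 expression. Keeping them apart for 48 hours could therefore change the amount of target on each cell.

Our added IL-2 may narrow that difference, but we cannot assume that 50 IU/mL replaces everything a cluster supplies. Rocking also changes mixing and mechanical stress, though results differ between laboratories on whether it lowers CD25. If rocked cells lose CD25, we could find similar binding on both plates despite substantial shielding, and wrongly abandon smaller particles.

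Our existing controls deal with other problems. Isotype particles estimate nonspecific sticking, live singlet gating excludes dead cells and aggregates, and exposing both plates without motion removes stirring during binding. None makes receptor abundance equal. Dividing by a CD25 antibody signal would be an uncertain repair, because multivalent particle binding need not rise in proportion to receptor number.

We can avoid the problem by comparing cells with the same history. Breaking up clusters immediately before exposure should open access while leaving little time for CD25 to change. We are fairly confident that this gives a useful estimate of shielding, although smaller particles might recover only part of the loss.

We should therefore drop the rocked plate from the calculation and use matched still wells from each donor, leaving some intact and gently dispersing others in their own medium just before adding particles. After identical exposure, washing and final dissociation, we will subtract the matching isotype signal from each arithmetic mean fluorescence. The mean matters because it reflects total binding across bright outer cells and dim inner ones. The share lost is one minus the ratio of intact to dispersed specific signal, calculated for each donor and then summarised across all six. Our one precaution is to image the wells at the end of the 30 minutes, since reclustering of dispersed cells would make us underestimate shielding.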